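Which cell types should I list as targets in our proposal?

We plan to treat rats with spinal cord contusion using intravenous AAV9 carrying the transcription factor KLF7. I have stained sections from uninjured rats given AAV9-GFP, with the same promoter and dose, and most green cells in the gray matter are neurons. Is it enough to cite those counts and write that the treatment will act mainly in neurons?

Best answer: No, because those counts describe GFP in a healthy cord. Injury changes the vessels that the vector must cross, and a transcription factor can change which cells end up expressing it. Even with matching capsid and promoter, a major labeled population could nearly disappear.

Give contused rats the actual KLF7 vector at the planned dose, route and time, alongside injured and uninjured GFP controls. Count cargo-positive cells with neuronal, glial and endothelial markers around days 3 and 7 and at your endpoint. Evidence for such shifts is limited and comes from mouse brain, so let these counts decide what you write.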